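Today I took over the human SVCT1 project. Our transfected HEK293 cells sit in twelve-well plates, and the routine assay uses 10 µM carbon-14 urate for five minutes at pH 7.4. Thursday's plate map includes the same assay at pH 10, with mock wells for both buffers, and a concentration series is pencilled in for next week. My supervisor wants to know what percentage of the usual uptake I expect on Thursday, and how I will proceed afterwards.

The obvious estimate starts from urate's second pKa, near 10. I would halve uptake for dianion formation, take off a little more for stressed cells, and answer 40%. That would probably be more than twofold too low. It assumes that transport follows bulk monoanion and peaks near neutrality, whereas five-minute urate uptake by SVCT1 is about the same in both buffers. My answer is roughly 100%.

That expectation has little replication behind it and does not show that the dianion is carried, so Thursday is a real check. I will match sodium, buffer the alkaline wells with 20 mM CAPS, and confirm linear uptake and intact monolayers. Clearance is counts per milligram per minute divided by medium counts per microlitre. I want the ratio of mock-subtracted clearances, with its confidence interval.

If it sits near one, next week's series can run at pH 10, where 1.5 mM urate dissolves. I will multiply clearance by concentration and fit the Michaelis–Menten equation. The human Km lies near that top concentration, so I will report loosely constrained pH 10 constants. If uptake shifts substantially, I will settle for neutral clearance.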